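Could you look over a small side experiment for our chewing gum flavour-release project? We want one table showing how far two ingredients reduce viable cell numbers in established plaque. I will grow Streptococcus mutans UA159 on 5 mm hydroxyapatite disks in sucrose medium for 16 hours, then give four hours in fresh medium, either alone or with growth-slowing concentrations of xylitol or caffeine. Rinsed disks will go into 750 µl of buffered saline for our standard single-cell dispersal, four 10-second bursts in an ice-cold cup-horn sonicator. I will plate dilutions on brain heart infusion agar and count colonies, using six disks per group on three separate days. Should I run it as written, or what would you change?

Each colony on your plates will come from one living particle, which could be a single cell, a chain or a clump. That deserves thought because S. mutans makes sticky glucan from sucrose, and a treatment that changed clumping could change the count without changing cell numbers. That does not establish that either ingredient really changes clumping, but identical sonication gives no assurance against it. Equal treatment in the horn yields equal dispersal only if the films are similarly easy to break, and yours spend their last four hours at doses chosen to alter their physiology. If treated particles averaged ten living cells and control particles two, the table would show an eighty percent reduction with no difference in cell number.

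One might just as well expect a slowed film to weaken, and argument cannot decide the matter. Experiments with this organism suggest an answer, though the evidence is limited: caffeine and xylitol tend to make established films more cohesive within hours, so that bursts sufficient for controls leave large aggregates. Looking at a drop of each suspension would show whether yours behave that way.

As written, you risk counting tougher plaque as less plaque. First lengthen sonication stepwise on spare disks from all three groups until microscopy shows single cells and pairs even in the most resistant, then use that routine throughout. Make sure control colony counts do not fall with the longer exposure.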